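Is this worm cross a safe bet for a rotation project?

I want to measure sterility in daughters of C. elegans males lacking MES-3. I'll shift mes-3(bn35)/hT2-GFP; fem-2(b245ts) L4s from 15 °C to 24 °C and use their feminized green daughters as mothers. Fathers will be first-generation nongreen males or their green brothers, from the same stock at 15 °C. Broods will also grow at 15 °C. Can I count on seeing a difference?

Yes, you should see a large one. You have picked the very allele, maternal background and temperatures for which the effect is established. With nongreen fathers, expect close to 90% sterility among nongreen daughters and about 75% among green daughters, even though the latter have a functional mes-3 copy. With green fathers, both classes are mostly fertile. Your exact percentages will vary between broods.

It remains open whether fem-2 itself sensitizes the offspring or whether something associated with it does, such as the mother's warm development. That doesn't put your project at risk, because your procedure retains both. It would matter if you borrowed a labmate's fog-2 females to save time. The effect reportedly relies on a mother who is both fem-2(ts) and heterozygous for mes-3, and fertile broods from a substitute would not by themselves show zygotic rescue.

Go ahead as written. Sort the daughters by GFP, score them once they are fully adult, and compare the two kinds of father separately for green and nongreen animals.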